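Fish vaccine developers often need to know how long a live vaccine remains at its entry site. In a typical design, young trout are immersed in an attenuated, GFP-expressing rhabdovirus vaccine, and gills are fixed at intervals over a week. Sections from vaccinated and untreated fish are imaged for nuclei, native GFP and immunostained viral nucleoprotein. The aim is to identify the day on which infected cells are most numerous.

Count cells by nucleoprotein staining above the untreated background, and record GFP afterward. Antigen can accumulate in cells whose reporter is undetectable, so requiring green may shrink later counts and place the peak too early. The markers diverge this way from day 2 in rabies-vaccinated fox tonsils, although the evidence is sparse and trout may differ. Before settling on a marker, calculate the proportion of antigen-positive cells without GFP at every interval. If it increases, take the peak from the nucleoprotein counts, remembering that antigen can outlast virus production.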